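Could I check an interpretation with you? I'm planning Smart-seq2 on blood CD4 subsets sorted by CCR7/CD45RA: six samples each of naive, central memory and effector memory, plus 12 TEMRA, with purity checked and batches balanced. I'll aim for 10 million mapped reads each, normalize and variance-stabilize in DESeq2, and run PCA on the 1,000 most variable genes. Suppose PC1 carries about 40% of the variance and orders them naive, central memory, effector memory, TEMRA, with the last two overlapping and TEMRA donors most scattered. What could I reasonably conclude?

PCA finds the direction of greatest variance without knowing your labels, so an ordering by subset has to come from the expression data. With purity checked, batches balanced and ample depth, I would read this one as biology. I'd expect CCR7, SELL, LEF1 and TCF7 to load towards the naive end, and CCL5, NKG7, PRF1 and granzymes towards the other.

Could having twice as many TEMRA samples create the pattern? They will pull somewhat on gene selection and PC1, so the 40% is specific to this sample mix, but they wouldn't manufacture the progression through the other subsets. Extra samples also widen the observed range without systematically inflating the standard deviation, so use that to compare scatter.

You can conclude that the dominant transcriptional difference is a naive-to-effector gradient, consistent with increasing differentiation, although the ordering alone doesn't establish lineage. TEMRA resemble effector memory cells along that axis and vary most between donors, plausibly through differing proportions of cytotoxic cells. DESeq2 can then identify the genes that distinguish those two overlapping subsets.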